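Split fluorescent proteins are used to map where two partners meet inside leaf cells. With a very small membrane protein, one arrangement of the fragments can glow convincingly while missing an entire class of organelle, possibly because a fragment masks the protein's address signal.

Spin labels are used to estimate distances by NMR. On a carrier protein's mobile arm, the reference label ATSL can hamper movement and double certain peaks despite a correct mass, probably by settling against the protein. Both probes pass a routine quality check while altering their carriers.

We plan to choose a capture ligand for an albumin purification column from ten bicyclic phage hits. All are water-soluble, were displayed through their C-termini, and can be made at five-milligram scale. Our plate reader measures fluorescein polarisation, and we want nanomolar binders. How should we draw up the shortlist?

This assay would also judge a small molecule through a sizeable attachment, which may crowd a contact or shift a conformation. The dye takes the place of the fragment or spin label, and a smooth binding curve gives no more assurance than brightness or correct mass. We could discard our best ligand.

Do not assume that the former phage junction will accept dye. Fluorescein there can make a nanomolar peptide read as micromolar, though the evidence is too limited to favour either end generally.

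1. Order each hit unlabelled, N-labelled and C-labelled, using short spacers.
2. Titrate albumin into about 1 nM of each conjugate, and flag differences well beyond replicate scatter.
3. Measure the unlabelled peptides by surface plasmon resonance, and shortlist on those values.
4. Reject a hit as weak only if it is weak without dye.
5. Remeasure affinity after adding the column linker, which is another new cargo.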